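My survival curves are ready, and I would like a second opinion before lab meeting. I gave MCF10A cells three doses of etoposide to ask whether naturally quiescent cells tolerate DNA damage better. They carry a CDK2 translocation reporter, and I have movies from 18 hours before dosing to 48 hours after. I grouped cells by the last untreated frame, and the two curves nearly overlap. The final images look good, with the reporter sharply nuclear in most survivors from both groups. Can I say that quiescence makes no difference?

The nuclear reporter in your formerly cycling group is the clue. It means CDK2 is now low, so many of those cells have probably become quiescent. If they share the protection, your curves compare two largely protected populations. Should four fifths switch, only a fifth of the real gap would show.

Go back to the movies and extract the cytoplasmic-to-nuclear ratio in every frame, following descendants. Each cell present at dosing founds one lineage, which belongs to one of three classes. It is already quiescent if CDK2 was low at dosing. It is converting if it was cycling and later produced low daughters or lost activity without dividing. It is persistent if activity lasted until death or the final frame. This separation matters more than anything else you will do.

Begin by calling daughters low when they hold at or below 0.5 from three hours after anaphase, and by accepting a fall below 0.6 without mitosis as conversion. Tune both cutoffs on untreated traces, and settle how to treat discordant sisters first.

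Count nuclear condensation without division as death, ending a lineage when its last member dies. Draw three Kaplan–Meier curves per etoposide dose, list the class proportions, and keep your original plot beside them. Dividing lineages get extra chances to survive, so repeat with each cell's weight halved at division.

Cells killed early have no time to convert, which makes the persistent class look unfairly fragile. Ignore reporter drops just before death, then reclassify living cells at a fixed time after most conversions and compare survival from there onward.

Finally, run wild-type and p21-knockout cells in etoposide and vehicle. Knockouts lack spontaneous quiescence, so protection predicts a survival deficit beyond their baseline one. That would support causation without proving it, since p21 has other jobs. Limit any claim to two-day survival, because these movies cannot establish regrowth.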